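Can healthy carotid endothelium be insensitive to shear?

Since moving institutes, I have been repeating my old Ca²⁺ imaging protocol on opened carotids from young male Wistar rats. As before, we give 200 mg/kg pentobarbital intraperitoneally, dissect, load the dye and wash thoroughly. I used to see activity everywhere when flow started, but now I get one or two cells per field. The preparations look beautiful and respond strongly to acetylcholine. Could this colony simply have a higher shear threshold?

Recordings like yours can arise when the euthanasia solution disables the flow response before the artery leaves the rat. Shear seems to make endothelial cells release acetylcholine, which then triggers their Ca²⁺ signals. Some pentobarbital products suppress the flow response while leaving the cells responsive to acetylcholine that you supply, and thorough washing does not bring it back.

Find out which bottle each institute uses. At your dose, Pentoject can silence almost the entire field, while Euthatal preserves the response, so two protocols that read identically may behave very differently. This is known from just one laboratory, and nobody has proved that excipients are responsible. Here is how to settle it on your rig.

1. Switch to gradually rising CO₂ at your institution's approved fill rate. Confirm death by femoral exsanguination or another approved method away from the neck.
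2. Write down how each rat died and everything it received. For pentobarbital, that means brand, manufacturer, batch and excipients.
3. If you need to keep the injection, first run a few rats on it alongside a few on CO₂, judging by their flow responses. Redo this whenever the product changes.
4. Make your physiological saline fresh, with 5 mM glucose and 2 mM pyruvate. Leaving out pyruvate costs about a quarter of the peak, too little to explain your silence.
5. Deliver agonist-free flow at around 2–2.5 dyn/cm², calculated as 6ηQ/(wh²). Use poise for viscosity η, cm³/s for flow Q, and cm for channel width w and the gap h above the cells. Nearly every cell should respond, and do so again 20 minutes later.
6. Give 100 nM acetylcholine as a separate challenge and report both percentages.

Losing both responses would point to damage or poor dye loading. Since you have lost only flow, verify the perfusion and investigate the drug before blaming the colony.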